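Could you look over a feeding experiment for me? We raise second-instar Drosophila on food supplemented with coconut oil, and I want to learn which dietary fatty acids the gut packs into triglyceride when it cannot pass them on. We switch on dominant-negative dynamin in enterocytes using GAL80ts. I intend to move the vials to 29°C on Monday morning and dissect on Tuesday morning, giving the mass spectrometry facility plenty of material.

Dissect on Monday, about 6 hours after transfer to prewarmed food. Fat trapped by this block builds up over 3–6 hours and then recedes, possibly because absorption also fails. By Tuesday, you could be profiling guts that have lost the triglyceride you wanted. For more material, pool more larvae.

That schedule comes from qualitative imaging, and coconut oil might shift it. Check with Nile red at 0, 3, 6, 9, 12 and 24 hours beside warmed driver-only controls, and use the earliest time with loading as heavy as in lipophorin knockdown.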